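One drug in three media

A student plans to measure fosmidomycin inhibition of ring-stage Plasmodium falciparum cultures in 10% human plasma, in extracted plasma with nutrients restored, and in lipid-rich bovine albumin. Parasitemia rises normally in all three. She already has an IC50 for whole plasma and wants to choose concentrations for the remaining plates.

She should center the extracted-plasma series on one third of her known IC50 and pilot the albumin range separately. Healthy growth conceals a difference between these media: once fosmidomycin inhibits isoprenoid synthesis, parasites draw on external prenols. Even 10% plasma offers protection, most likely from geranylgeraniol, and extraction reduces the IC50 approximately threefold. Because the evidence is narrow, she should verify IC50(whole)/IC50(extracted) with donor-matched portions run together. None of her media gives a baseline without salvage, since lipid-rich albumin contains geranylgeraniol and some protection survives extraction.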